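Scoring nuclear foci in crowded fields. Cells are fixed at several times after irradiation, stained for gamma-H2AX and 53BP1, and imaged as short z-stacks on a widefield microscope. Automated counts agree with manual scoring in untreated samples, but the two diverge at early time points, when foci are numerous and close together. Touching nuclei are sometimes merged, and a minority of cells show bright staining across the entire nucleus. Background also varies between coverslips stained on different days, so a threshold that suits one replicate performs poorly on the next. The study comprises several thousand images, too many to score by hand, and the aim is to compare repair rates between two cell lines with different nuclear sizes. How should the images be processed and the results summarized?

I'd segment nuclei with Cellpose or StarDist, detect foci by local contrast, and report intensity alongside counts, since crowded foci cannot always be resolved.

- Correct uneven illumination, segment on DAPI, and discard edge nuclei.
- Subtract local background and find 3D Laplacian of Gaussian maxima, deconvolving first if possible.
- Scale thresholds to each batch's untreated background noise, identically for both lines.
- Flag pan-nuclear cells and report their frequency separately.
- Validate against about 50 blindly scored nuclei per line at early and late times.

Subtract untreated baselines and plot the fraction of foci remaining, which largely cancels nuclear size differences. If early counts saturate, normalize to the first resolvable time and check against integrated gamma-H2AX intensity. Compare decay rates across at least three independent experiments, matching cell cycle stage by DAPI content.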